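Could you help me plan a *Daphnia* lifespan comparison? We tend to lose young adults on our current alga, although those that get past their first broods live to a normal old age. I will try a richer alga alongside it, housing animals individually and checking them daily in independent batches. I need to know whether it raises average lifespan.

Your likely benefit comes early, so late deaths could obscure it in a logrank test.

First, plot mortality by age in a pilot, since this advice comes from nematodes. If the diets separate early and then converge, commit to generalized Wilcoxon before the main experiment. In R, `survdiff(Surv(day, dead) ~ alga + strata(batch), rho = 1)` supplies that early weighting. Publish the logrank result as well.

Finally, estimate the days gained from the Kaplan-Meier means, with a confidence interval. A nonsignificant logrank result puts no ceiling on that gain.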